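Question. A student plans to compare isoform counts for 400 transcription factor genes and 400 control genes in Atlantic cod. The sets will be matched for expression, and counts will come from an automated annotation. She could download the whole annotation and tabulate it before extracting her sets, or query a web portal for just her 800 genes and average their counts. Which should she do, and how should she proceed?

Model answer. Highly expressed genes tend to have more transcripts detected, but the matching deals with that. What remains is that she is borrowing numbers without knowing the range their source can report. A source with an upper bound understates everything above it, and a small extract may contain too few extreme cases to reveal the bound.

If the cod annotation is bounded, each mean falls by the fraction of genes at the bound multiplied by their average number of missing isoforms. The richer set usually falls further, so a true difference could be dismissed. This is plausible because Ensembl's Atlantic salmon annotation (release 112) goes no higher than ten, probably through a technical limit. Cod needs its own check.

She should therefore download everything and inspect the unfiltered tail. A gradual decline to a few high counts permits ordinary means. An abrupt end at a low or round number should be read as "at least this many". In that case she should report the proportion of each set at the ceiling separately, exclude those genes from both sets before averaging, and confine conclusions about means to genes below it.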